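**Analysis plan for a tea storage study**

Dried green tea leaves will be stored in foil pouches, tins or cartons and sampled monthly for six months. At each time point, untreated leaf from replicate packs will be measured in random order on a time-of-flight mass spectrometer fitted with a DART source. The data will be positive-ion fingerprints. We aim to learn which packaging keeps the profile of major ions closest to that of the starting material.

Every leaf portion will be measured inside a clamped filter-paper cone with its tip on the gas axis. On DART-Orbitrap systems, bare dried leaf suffers heat damage and sheds into the interface, and the cone prevents visible damage and contamination. Our source also uses hot gas, and random ordering would merely spread any carryover among the packaging groups.

We will twice fold a 7 cm disc of 80 g/m² paper in half and load 10 mg into its tip. Initial conditions will be a 3 cm source-to-inlet gap, 3 L/min helium, 350 °C, a 50 V grid and 30 s, never exceeding 400 °C or one minute. We accept signal-to-noise losses of up to about two-thirds, and will check missing expected ions by LC-MS/MS.

Empty cones will precede and follow each portion, and leaf and interface will be inspected. Carryover, residue or scorching will prompt cleaning and a first attempt with less leaf or heat. Settings that run cleanly on the starting material will be fixed for all months, and packaging will be ranked on those enclosed-leaf fingerprints.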